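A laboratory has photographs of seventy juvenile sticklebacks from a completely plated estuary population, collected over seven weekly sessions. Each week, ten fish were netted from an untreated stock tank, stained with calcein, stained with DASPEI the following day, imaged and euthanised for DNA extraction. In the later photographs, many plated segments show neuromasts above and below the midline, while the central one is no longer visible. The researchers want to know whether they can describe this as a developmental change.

The expected visible count is the number of exposed neuromasts, N, multiplied by the probability, p, that each is labelled and seen. A change in count therefore reflects anatomy as long as p stays steady.

That condition is in doubt when one stickleback receives DASPEI repeatedly, which reportedly makes labelling unreliable. Age and previous exposures then rise together, and a falling p can imitate a falling N. The evidence is thin and varies between laboratories, so anyone planning to restain should check it against stage-matched, first-time siblings over their whole schedule.

Here, every fish came from untreated stock and was euthanised after imaging. Previous exposures equal zero at every age, so they cannot explain the change, and the ordinary analysis applies.

Order the fish by plate count. For plated and unplated segments separately, divide the number with neuromasts off the midline by the number scored, and do likewise for a visible central neuromast. Report the trend as development inferred across fish. The original neuromast normally passes out of view as its plate develops.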